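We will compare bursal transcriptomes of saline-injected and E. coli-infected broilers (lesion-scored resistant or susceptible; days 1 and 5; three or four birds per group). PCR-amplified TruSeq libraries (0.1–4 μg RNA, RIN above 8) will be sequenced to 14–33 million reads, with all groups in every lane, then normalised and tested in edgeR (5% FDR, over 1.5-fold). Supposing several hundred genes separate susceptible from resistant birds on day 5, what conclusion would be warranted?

A transcript passing through library preparation is copied with an efficiency that depends on its length and base composition, but those properties are the same in either group of birds. Lane effects are shared, and edgeR normalisation readily handles a roughly 2.4-fold range in depth. Low-input libraries may be less complex, but producing hundreds of false differences above 1.5-fold would require input or preparation to track lesion class strongly. With intact RNA and no sign of such confounding, that is unlikely.

The bird's experience matters more for interpretation. By day 5, a bird scored as susceptible has endured days of inflammation, probably with reduced feeding and raised corticosterone, whereas a resistant bird has largely contained the infection. Bursal B cells are sensitive to such stress, and their loss increases the share of RNA from stroma, epithelium and infiltrating cells. That could readily produce 1.5-fold changes. These would be real tissue differences, although they need not reflect regulation within cells or anything present before infection.

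The warranted conclusion is that the day 5 bursal transcriptome differs substantially between birds with severe and mild lesions, with most listed genes likely to be true differences. The saline birds show which group has moved: if resistant birds resemble them, the signature mainly reflects the response to severe disease. The genes are associated with susceptibility, but are not thereby shown to cause it. Bursal histology and cell-type markers would indicate how much of the signature comes from altered cell composition.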